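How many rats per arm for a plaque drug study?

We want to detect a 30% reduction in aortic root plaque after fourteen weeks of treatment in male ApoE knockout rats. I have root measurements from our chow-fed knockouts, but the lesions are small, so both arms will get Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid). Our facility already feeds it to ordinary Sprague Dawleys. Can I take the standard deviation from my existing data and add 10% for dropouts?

Best answer: Change the diet before you calculate anything. That recipe can kill every ApoE knockout rat within two weeks, so no dropout allowance will cover it. Death is sudden, apparently from pulmonary edema, and probably follows an overload of lipid that the animals cannot clear. Wild-type rats tolerate it for months, which makes your facility's experience misleading.

If the chow lesions are measurable enough, use chow. Otherwise, get your number this way.

1. Pick a milder candidate, such as a 15% fat Paigen diet or a cholate-free Western diet. Neither is guaranteed safe, and you cannot count on phasing it in.

2. Feed it to a few knockouts for at least four weeks while the rest stay on chow. Check breathing and activity at least twice daily from day one, since weights and liver tests may give no warning.

3. Measure lipids at baseline, around day five and weekly. Withdraw the diet if they keep rising steeply, and euthanize any rat with labored breathing.

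4. Necropsy casualties promptly, including lungs, right ventricle, aorta and kidneys. Use Oil Red O on frozen sections, because paraffin processing removes fat. Edema or emboli rule the diet out.

5. Follow a tolerated diet to fourteen weeks, still watching for deaths. Cut ten root sections about 180 µm apart and average 100 × stained plaque area / root area per rat. Confirm that this exceeds the value in chow-fed knockouts, and retain a chow arm in the main study.

For 80% power at a two-sided 5% level, you then need roughly 16 × (SD / (0.30 × mean))² rats per arm. Be generous, because a small pilot estimates SD poorly.

The mortality evidence comes from one laboratory's male Sprague Dawleys, and results elsewhere are mixed, so let the pilot check your own line.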